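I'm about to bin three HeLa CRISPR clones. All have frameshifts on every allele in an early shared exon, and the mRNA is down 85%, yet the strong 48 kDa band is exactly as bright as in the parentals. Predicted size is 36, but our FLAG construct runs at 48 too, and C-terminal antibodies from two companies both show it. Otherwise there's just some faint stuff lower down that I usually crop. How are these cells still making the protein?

They probably aren't, so don't bin them. With every allele frameshifted and mRNA down 85%, an unchanged band is most likely a cross-reacting protein. Your real protein may be in the faint material you crop. Two C-terminal antibodies could share an immunogen, and so an off-target, or even be the same product. Tags, including the acidic FLAG, can slow migration more than their mass predicts, so the match at 48 may be coincidence.

1. Look at uncropped, longer exposures for a lower band present in parentals and missing from all three clones with both antibodies. It may run above 36 kDa. Rerun with more lysate if needed.
2. Treat parentals with two siRNAs and confirm knockdown by qPCR. A band that fades with both is probably yours, while an unmoved 48 is almost certainly background.
3. Check the construct's full reading frame and expected mass, and compare immunogens. Blot tagged, untagged and empty-vector transfections side by side with both anti-FLAG and your antibodies. Use the untagged product as your position reference.

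If the 48 does fall with siRNA, repeat that in the clones and look for exon skipping by RT-PCR, or a downstream start codon. Both can preserve the C terminus, though they usually give a smaller, weaker band. If it remains ambiguous, use an antibody to an unrelated region, such as the N terminus, or targeted mass spectrometry. Freeze the clones meanwhile.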